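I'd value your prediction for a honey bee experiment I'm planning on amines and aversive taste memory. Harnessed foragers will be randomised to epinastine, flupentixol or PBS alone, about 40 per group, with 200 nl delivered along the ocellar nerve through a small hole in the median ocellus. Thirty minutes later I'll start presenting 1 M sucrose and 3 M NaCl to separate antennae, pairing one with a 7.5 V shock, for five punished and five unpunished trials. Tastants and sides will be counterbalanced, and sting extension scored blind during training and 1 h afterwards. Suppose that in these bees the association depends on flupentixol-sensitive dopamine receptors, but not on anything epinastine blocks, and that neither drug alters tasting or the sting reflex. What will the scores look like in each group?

If this experiment misled you, one place I'd look is the injection, because piercing the ocellus could impair learning. However, your PBS bees receive the same wound and volume, so injury alone cannot create a flupentixol-specific deficit. It would have to nearly abolish learning in all groups to hide the effect, which is unlikely with this small, routine injection and would show in the PBS scores.

The step your controls cannot see is that each tastant stays on its own antenna, so bees could learn side as well as taste. Counterbalancing doesn't separate these. That limits calling the memory purely gustatory, but it doesn't change the prediction, since you have supposed that the association needs flupentixol-sensitive receptors.

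I'd expect PBS bees to extend the sting increasingly to the punished stimulus across the five trials, while responses to the unpunished one stay low or fall, with the gap persisting at 1 h. Epinastine bees should look much the same. Flupentixol bees should show low, similar responses to both stimuli during training and at 1 h, or a much smaller gap if blockade is partial, while still stinging normally to the shock. Because the drug precedes training, the poor 1 h score can reflect failed acquisition without any separate effect on retention.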